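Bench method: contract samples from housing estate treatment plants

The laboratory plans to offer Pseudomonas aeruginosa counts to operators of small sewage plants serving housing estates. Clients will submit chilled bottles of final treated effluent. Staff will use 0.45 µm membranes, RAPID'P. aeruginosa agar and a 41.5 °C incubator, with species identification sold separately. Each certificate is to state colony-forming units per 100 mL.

Book two incubations for each sample. A certificate based on the membrane alone would include about one false positive for every three coloured colonies from effluent.

1. Filter measured volumes and incubate the membranes on the agar at 41.5 ± 1 °C for 21 ± 3 hours. Use several volumes to obtain colonies far enough apart to pick.
2. Select brown and brown-tinged colonies together with blue and green ones. Leaving out brown misses the great majority of P. aeruginosa in treated effluent.
3. Streak each selection directly on a new plate of the same agar, with a maximum of eight per plate to keep them separate. Incubate as in step 1. Never omit this step to meet a deadline, because it exposes most of the false positives.
4. Strike out selections that do not regrow. Expect to remove about a quarter, almost entirely other organisms.
5. Send anything intended for storage for identification, because roughly a tenth of the survivors are still other species.
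6. Multiply the number of survivors by 100, divide by the millilitres filtered, and certify the result as presumptive P. aeruginosa screened by regrowth.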